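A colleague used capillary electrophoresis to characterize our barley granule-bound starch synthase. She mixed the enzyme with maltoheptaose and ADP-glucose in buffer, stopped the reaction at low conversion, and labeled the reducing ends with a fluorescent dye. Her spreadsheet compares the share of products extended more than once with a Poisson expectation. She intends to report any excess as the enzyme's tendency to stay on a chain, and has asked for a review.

The detection is suitable, but maltoheptaose alone cannot support that interpretation. This enzyme changes abruptly near a degree of polymerization (DP) of eight. Shorter chains appear to grow distributively, DP7 accumulates, and DP8 reacts roughly three times faster and appears to be extended processively.

If products react r times faster than the acceptor, a distributive enzyme at low conversion x extends about rx/2 of them again. She could therefore see triple the Poisson expectation without any retention.

She should run DP8 or longer beside maltotriose, sampling from a few percent conversion until the donor runs out. She also needs initial rates, k, for each available length at equal, subsaturating molarity. These define the distributive prediction for molar concentrations, dc(n)/dt = k(n−1)c(n−1) − k(n)c(n). Both sets of electropherograms should be compared with it at equal glucose incorporation.

Finally, she should extrapolate the long acceptor's share of multiply extended products to zero conversion. A positive intercept supports processivity at that length, although product profiles remain indirect evidence of retention.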